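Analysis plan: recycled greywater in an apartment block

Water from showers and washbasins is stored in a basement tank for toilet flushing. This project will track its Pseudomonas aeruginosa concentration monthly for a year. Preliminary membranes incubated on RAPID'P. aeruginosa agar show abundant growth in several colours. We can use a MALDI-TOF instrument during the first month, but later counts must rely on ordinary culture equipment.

A simple blue-green count could both miss the target and include other bacteria. In treated effluent, true colonies are usually brown-tinged, and purely blue or green ones usually belong to other species. About a quarter of effluent presumptives also fail once transferred from the membrane to the agar itself, whereas P. aeruginosa nearly always grows. Greywater may behave differently, so the first month will serve as a check.

Membranes will be incubated at 41.5 °C for 21 ± 3 hours. From those holding 10–80 colonies, all blue, green, brown and mixed colonies will be restreaked on the same medium, at most eight per plate, under the same conditions. The result per 100 mL will be 100 × streaks regrowing in a target colour / millilitres filtered.

During month one, every colony on several membranes will also go onto non-selective agar for identification. From the true positives (TP), false positives (FP) and false negatives (FN), we will calculate sensitivity, TP/(TP+FN), and the false share, FP/(TP+FP), before and after restreaking. We will retain the step if the false share falls sharply and sensitivity holds.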